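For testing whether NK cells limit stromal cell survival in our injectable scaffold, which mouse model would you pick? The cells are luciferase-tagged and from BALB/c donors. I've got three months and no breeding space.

I'd buy wild-type BALB/c mice, matched to your donors' sex and substrain, and deplete NK cells with anti-asialo GM1. That keeps the graft syngeneic and fits two cohorts into three months. Anti-NK1.1 won't work because BALB/c mice lack the epitope.

Give the lot's recommended dose, often 20 to 50 µl IP, a day before implantation and every four to five days afterwards. Start with eight to ten mice per group, using normal rabbit serum or IgG for controls. Confirm loss of CD3-negative, NKp46-positive cells in blood, and in spleen and scaffold from a few extra animals.

Image on days 0, 1, 3 and 7, then weekly for a month, with 150 mg/kg luciferin, normalising each mouse to its baseline. Find the signal peak first, since scaffolds can delay luciferin delivery.

Anti-asialo GM1 also hits basophils and some activated T cells, so confirm a positive result by comparing purchased BALB/c Rag2 knockouts with Rag2/Il2rg double knockouts, which additionally lack NK cells and other innate lymphoid cells. Start with that pair if your cells also carry GFP, which can provoke T cell rejection in BALB/c mice.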